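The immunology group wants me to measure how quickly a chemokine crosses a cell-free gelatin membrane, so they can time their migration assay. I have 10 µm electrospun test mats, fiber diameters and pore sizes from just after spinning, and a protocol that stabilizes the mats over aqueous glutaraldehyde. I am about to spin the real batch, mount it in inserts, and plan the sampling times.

My transport rates depend on pores surviving crosslinking, and humid vapor can turn bare gelatin into a sheet. I will therefore deposit it on 175 µm of spun polyvinylpyrrolidone (PVP) and give both layers 90 minutes over 25% glutaraldehyde, enclosed in the hood. Only the PVP should lose its fibers, apparently by soaking up water. It supports dry clamping, then dissolves, leaving the gelatin ready for quenching and washing. Since the size of this protection is unknown, I will image backed and unbacked samples before timing any diffusion.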